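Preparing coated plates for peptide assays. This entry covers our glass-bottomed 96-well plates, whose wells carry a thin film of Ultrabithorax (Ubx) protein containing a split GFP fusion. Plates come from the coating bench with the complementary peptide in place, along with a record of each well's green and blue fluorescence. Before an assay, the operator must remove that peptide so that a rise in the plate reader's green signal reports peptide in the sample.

The film is positively charged, and removing the peptide exposes a pocket bordered by negative residues. In ordinary low-salt washes, these appear to pair up, leaving wells dark and unresponsive.

1. Strip with 100 mM glycine-HCl, pH 2.0, containing 1.25 M NaCl. Acid releases the peptide, and the salt is already present when the pH rises.
2. Wash three times with 100 mM sodium phosphate, pH 8.0, containing 1.25 M NaCl. This screens the attraction during refolding, so never substitute the plate washer's usual saline.
3. Add 120 µM peptide to positive controls in 100 mM phosphate and 0.5 M NaCl, pH 8.0, and give blanks the buffer alone. Incubate overnight at 25°C. The blanks distinguish rebinding from leftover fluorescence.
4. For each new coating, test 0.5–1.5 M NaCl in 0.25 M increments in steps 1 and 2, and adopt the best control-to-blank ratio. Expect 1.0–1.25 M to work, 0.5 M to leave sites blocked, and 1.5 M to leave bright blanks. That range comes from limited experience with fibers, so films need this check.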